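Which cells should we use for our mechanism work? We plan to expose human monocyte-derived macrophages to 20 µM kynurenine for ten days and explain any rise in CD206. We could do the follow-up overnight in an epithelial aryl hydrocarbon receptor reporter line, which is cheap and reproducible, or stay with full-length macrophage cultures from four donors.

Switching cells and shortening exposure both change what happens to a metabolite after you add it. If the original cells slowly manufacture the active compound from it, a quick surrogate assay may never contain that compound.

Your reporter could therefore light up convincingly while pointing to the wrong explanation for CD206.

Stay with the macrophages. In mouse cells, the likely mediator is quinolinate made from kynurenine, probably signaling through NMDA receptors, Foxo1 and PPARγ. In human cells that is a suspicion, and timing may differ. Measure quinolinate by mass spectrometry to choose endpoints. Then test vehicle, kynurenine and equimolar quinolinate with and without the kynurenine 3-monooxygenase inhibitor UPF648, confirming that production falls. If only quinolinate still works, pursue its signaling. If kynurenine survives the verified block, consider direct receptor action or another metabolic branch.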